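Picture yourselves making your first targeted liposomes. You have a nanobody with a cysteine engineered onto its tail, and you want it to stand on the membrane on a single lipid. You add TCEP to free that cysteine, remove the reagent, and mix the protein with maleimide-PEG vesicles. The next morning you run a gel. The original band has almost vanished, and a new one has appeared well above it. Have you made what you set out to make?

You can't tell until you ask how far the band moved. Subtract the nanobody's mass from the product's, and divide by the mass of the PEG-lipid. With a 15.5 kilodalton protein and a 3 kilodalton lipid, one anchor puts you at 18.5. Around 30, think of a dimer. Around 25, resist blaming PEG, because that is where three anchors belong.

Where would you find three thiols? One is on the tail, and two are in the internal disulfide. We like to think that buried means safe, yet fifteen minutes in 200-fold TCEP at room temperature can apparently break that bond. Offer the protein 8 mole percent maleimide, and all three can react.

So your first two moves matter most. First, cut that reduction to five minutes, or do the fifteen on ice, and go directly to a desalting spin column. Second, use 4 mole percent maleimide-PEG-lipid and 4 of methoxy-PEG-lipid, keeping their sum fixed whenever you adjust them. Don't overcorrect, since at 1 or 2 percent you may waste most of your protein.

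Third, couple at pH 7.4, allowing 12 to 500 maleimides per nanobody and expecting lower efficiency at the most crowded end. Give it two hours at room temperature and a night at four degrees, then add a hundred cysteines per maleimide to stop it.

Fourth, run the gel before dialysis takes away the unreacted protein. Include free nanobody, several reduction conditions and maleimide levels at your working loading, and one deliberately harsh reduction.

Fifth, ask what fraction of all the protein coupled, and what fraction of that has one anchor. You want both high. A heavy band that retreats with milder treatment signals over-reduction, while a growing free band signals too little reduction or maleimide.

Finally, test cells with and without the receptor, and compete with free nanobody.

Remember that the count is inferred from gels, and harm to binding is only a possibility. Disulfides differ in stability, so repeat this for every new nanobody, and turn to mass spectrometry when the number must be exact.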